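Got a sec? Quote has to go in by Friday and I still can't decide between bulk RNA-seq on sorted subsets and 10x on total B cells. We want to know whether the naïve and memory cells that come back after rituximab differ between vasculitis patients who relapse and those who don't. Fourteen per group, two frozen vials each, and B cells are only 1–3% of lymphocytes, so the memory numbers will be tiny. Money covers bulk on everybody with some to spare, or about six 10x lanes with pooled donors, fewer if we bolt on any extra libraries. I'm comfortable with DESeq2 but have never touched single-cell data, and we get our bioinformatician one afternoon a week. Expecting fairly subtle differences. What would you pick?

I'd pick bulk RNA-seq on sorted naïve and memory cells from all 28 patients. Subtle differences need every donor and a good measurement from each, and you can analyse the results yourself. Six 10x lanes could hold everyone, but at roughly 10,000 to 15,000 usable cells per lane you'd get 2,000 to 3,000 per donor at best. If memory cells are 5%, that leaves only 100 to 150 shallowly sampled cells each.

The main risk is memory yield. Ten million recovered lymphocytes would contain 100,000 to 300,000 B cells, and perhaps only a few thousand memory cells after sorting. Get the quote for a full-length, low-input method such as SMART-Seq, with 56 libraries at about 20 million paired-end reads each. Sort directly into lysis buffer, exclude plasmablasts, and keep input consistent within each subset, aiming for 500 to 1,000 memory cells.

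Gate transitional cells out of the naïve population using CD24 and CD38. They are abundant after rituximab, so differing proportions could masquerade as differential expression. Record a good phenotyping panel during the sort, because subset frequencies may be informative themselves.

Memory cells in the IgD+ CD27-negative gate could also mimic differential expression. Naïve sorts are usually fairly clean, but estimates are mixed and purity may vary with disease. Rerunning the sort markers cannot verify identity, so have your bioinformatician reconstruct BCRs from the reads. If the share of heavily mutated sequences in naïve libraries differs between groups, include it in a sensitivity analysis.

Spend the spare money on a pilot with two or three comparable samples, and keep second vials in reserve where possible. Consider tighter CD20, CD21 and CD24 gates only if the pilot shows contamination, as they lose cells and are unproven on a sorter. Balance relapsers and non-relapsers across sort days and library batches. In DESeq2, analyse each subset separately, account for batch and time since rituximab, and check for imbalance in steroid use. Plan on gene set testing, since few individual genes may reach significance.

If the pilot memory libraries fail, sequence the naïve cells and characterise memory by flow. I'd switch to 10x only if your real priority were unknown subsets or paired BCR sequences, which would need more bioinformatics time and, for BCRs, extra libraries.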